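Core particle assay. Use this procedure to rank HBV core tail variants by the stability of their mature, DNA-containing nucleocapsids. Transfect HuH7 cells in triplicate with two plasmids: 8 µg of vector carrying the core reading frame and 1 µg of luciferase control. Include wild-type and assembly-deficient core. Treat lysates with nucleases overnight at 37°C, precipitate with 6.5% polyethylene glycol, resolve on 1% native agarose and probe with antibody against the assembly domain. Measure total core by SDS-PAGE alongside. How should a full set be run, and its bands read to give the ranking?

Core protein assembles into capsids by itself, but mature nucleocapsids form only when pregenomic RNA is packaged with viral polymerase and reverse transcribed. Neither plasmid supplies these. The antibody will therefore detect empty or host-RNA-containing shells, and band intensity relative to total core will report their assembly and survival. These bands cannot rank mature nucleocapsid stability.

For that ranking, cotransfect each variant with a core- and envelope-deficient HBV replicon. Measure encapsidated RNA, and Southern blot the capsid DNA with and without nuclease treatment, distinguishing it from input plasmid. Rank variants by the fraction of relaxed circular DNA that remains protected, relative to wild type. Mark variants making no mature DNA as unrankable.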